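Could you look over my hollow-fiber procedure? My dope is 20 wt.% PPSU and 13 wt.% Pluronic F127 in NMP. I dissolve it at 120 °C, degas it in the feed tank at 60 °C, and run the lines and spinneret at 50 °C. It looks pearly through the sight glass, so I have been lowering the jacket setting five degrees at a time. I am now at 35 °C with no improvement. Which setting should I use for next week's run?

Switch off the jacket and line heaters, and find a freezer suitable for solvents. Your dope separates on heating, and its boundary lies below every setting you have tried. Anywhere between 20 °C and NMP's boiling point, its equilibrium state is two phases. Cold lets it homogenize, and it is then slow to separate again at ambient temperature. That delay is your spinning window.

Do your dissolving and degassing in a vessel you can seal. Let it cool, gently blend in any layers, and put it at about −16 °C. Overnight is a reasonable guess, though nobody can promise that time. It may set to a gel, which is fine. Give it a few hours, lid on, to reach 20–25 °C by itself. You want a transparent, smoothly flowing dope. If it is still pearly, give it longer in the cold.

Load it without trapping air and spin straight away, with tank, pump and spinneret all at room temperature. If the pressure is high, reduce the feed rate, since heating to thin the dope risks separating it again. I cannot say it will last a whole run, so first time how long a small treated sample stays clear.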